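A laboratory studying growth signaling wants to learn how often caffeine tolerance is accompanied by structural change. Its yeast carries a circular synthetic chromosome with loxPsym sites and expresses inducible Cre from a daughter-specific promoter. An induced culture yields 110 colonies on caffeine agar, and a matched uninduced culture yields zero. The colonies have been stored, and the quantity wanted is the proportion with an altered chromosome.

The zero comes from a different population than the 110 colonies. It shows dependence on treatment, but cannot count unrearranged survivors within the treated culture.

Let r be the fraction of induced cells that rearrange. Let a and b be the chances that rearranged and unrearranged cells, respectively, survive to form colonies on caffeine. The rearranged fraction of colonies is then

f = ra / [ra + (1 − r)b].

Declaring f = 1 assumes b is negligible, although b was never measured after induction. Meanwhile, mother cells and Cre mutants escape, lowering r, and recombination damage lowers a. Why escapers would grow only after induction is unexplained, but f can fall below half. Support for that size is narrow, so this chromosome needs its own measurement.

To raise f, suppress the second term by requiring inherited evidence of Cre activity. Put convergent URA3 and LEU2 genes, lacking start codons, between opposed wild-type loxP sites, behind one promoter and start codon. Inversion converts Ura+ to Leu+, and these sites do not recombine with loxPsym. Choose an induction time by following switching and viability. Then plate without leucine at the lowest caffeine concentration that prevents parental colonies, expecting few survivors.

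A flipped cassette does not guarantee a changed chromosome, so f must still be measured. Test random colonies with primers flanking loxPsym sites, which can expose inversions as well as deletions. A fraction p will show changes. Sequence some of the remaining 1 − p, and use split reads and coverage to find the fraction q that PCR missed. The two groups do not overlap, so

f = p + (1 − p)q.

Report both sets of counts and their uncertainty. This estimate needs no reporter and can be made for the stored colonies now.

Neither equation establishes cause. For that, backcross, follow synthetic PCR tags with tolerance, seek junctions shared by independent isolates, check neighboring expression, and recreate the change in the parent.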